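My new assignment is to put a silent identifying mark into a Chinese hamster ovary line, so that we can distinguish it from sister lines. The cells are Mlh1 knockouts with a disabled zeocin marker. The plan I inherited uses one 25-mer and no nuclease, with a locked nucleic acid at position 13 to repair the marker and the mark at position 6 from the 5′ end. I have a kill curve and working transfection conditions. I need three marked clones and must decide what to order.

Selection only vouches for the middle of an oligo, because the first six to eight nucleotides are usually lost, apparently cut off internally after annealing. As drafted, most of my resistant clones would probably be unmarked.

I need to protect the bonds just inward of the mark. I'll keep position 6 as ordinary DNA and order phosphorothioates at 6–7, 7–8 and 8–9, with phosphodiesters elsewhere. My instinct was to protect the tip, but a cut behind a cap still removes the mark. Shifting the block towards the centre would also leave bonds exposed next to it.

This rests on one position at one mouse locus, so I'll test it against the plain oligo in my hamster cells. I'll plate heavily, since the outer mismatch costs colonies, and compare resistant colonies per cell times the marked fraction p. Then I'll sequence enough for Binomial(n, p) to reach three with 95% probability. That means seven colonies if p is 0.7, or eleven if it is 0.5, plus spares.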